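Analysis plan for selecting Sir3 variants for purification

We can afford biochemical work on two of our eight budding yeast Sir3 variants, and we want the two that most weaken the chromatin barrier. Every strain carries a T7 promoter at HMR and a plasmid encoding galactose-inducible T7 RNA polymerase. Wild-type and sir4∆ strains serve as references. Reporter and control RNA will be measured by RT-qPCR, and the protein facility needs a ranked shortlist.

The ranking will use repression measured shortly after induction. Under continuous galactose, even wild-type chromatin leaks enough to leave only a few fold of repression, compared with roughly two orders of magnitude early on. That compressed range could make intact and defective variants look alike and send the wrong proteins for purification.

Three independent cultures per strain, never previously given galactose, will grow in selective 2% raffinose medium to OD600 0.7. We will sample before adding galactose to 2%, then at 0.5, 1, 2, 4 and 8 hours.

A pilot with the references will fix one scoring time, provisionally two hours, at which sir4∆ is strongly expressed and wild type remains close to uninduced levels. Each variant's score will be (reporter/control in sir4∆)/(reporter/control in the variant), measured from random-primed total RNA. The two lowest scores will be shortlisted, with their uncertainty and induction time.

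Selection also requires comparable polymerase on immunoblots and signal above polymerase-free controls. Variants with undetectable reporter will receive lower-bound scores. Late samples will describe escape and will not enter the ranking.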